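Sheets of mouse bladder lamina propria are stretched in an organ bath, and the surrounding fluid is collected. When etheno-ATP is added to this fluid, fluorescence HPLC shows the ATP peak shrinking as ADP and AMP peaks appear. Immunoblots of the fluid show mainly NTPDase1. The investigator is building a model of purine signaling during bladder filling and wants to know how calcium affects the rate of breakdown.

Let T and D be ATP and ADP, each expressed as 100 × its amount / total etheno-purines. Assuming roughly first-order reactions, we have

dT/dt = −(a + c)T and dD/dt = aT − bD.

Here a governs ATP-to-ADP conversion, b governs ADP removal, and c governs direct ATP-to-AMP conversion.

NTPDase1 accepts calcium or magnesium, which tempts us to lower every constant slightly when calcium goes. However, a mixture's constants can move independently. In this preparation, EGTA with magnesium raises a + c while b approaches zero, so ADP accumulates. AMP forms at the rate bD + cT, so its production can still look normal.

Starting with ADP alone sets T to zero and isolates b, which gives us the method.

1. Collect enzymes in normal buffer and remove the tissue.
2. Wash portions identically into 1.2 mM Mg²⁺ with either 1.8 mM Ca²⁺ or 5 mM EGTA.
3. Follow 2 µM etheno-ATP and etheno-ADP in separate reactions for an hour at 37°C.
4. Plot ln T and ln D from their respective reactions against time. The slopes are −(a + c) and −b.

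Findings differ between laboratories, so verify both directions before modeling them.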